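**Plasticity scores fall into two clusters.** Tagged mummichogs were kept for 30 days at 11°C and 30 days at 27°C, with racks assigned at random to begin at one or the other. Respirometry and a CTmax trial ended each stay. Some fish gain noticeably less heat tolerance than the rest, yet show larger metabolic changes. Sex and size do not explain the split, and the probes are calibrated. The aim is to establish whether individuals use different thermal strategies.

The standard analysis pools the racks because order was balanced, but balance cannot remove an effect that runs in one direction. Killifish acclimated and tested warm can retain about a degree of extra CTmax, with depressed metabolism, through a month of cold. Cold history has no apparent counterpart in warm readings. That alone could produce both "strategies".

**Check:** Colour the scores by starting temperature. Fit `trait ~ temperature * order + log(mass) + sex + (1 | fish)`, logging metabolic rate and including tank if replicated. Compare orders, with confidence intervals, at 11°C and again at 27°C. Separation at 11°C alone points to lingering warm history.

**Fix:** Base the mean response on the first 30-day stay. Compare individuals only with others on the same schedule, and claim distinct strategies only if they appear under both schedules.

**Prevent:** Begin all fish at 11°C, or extend cold acclimation after warmth to six to eight weeks. That duration is an untested starting point, so sample fresh spares with matching histories until readings level off. Include constant-temperature fish, since elapsed time could also contribute.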